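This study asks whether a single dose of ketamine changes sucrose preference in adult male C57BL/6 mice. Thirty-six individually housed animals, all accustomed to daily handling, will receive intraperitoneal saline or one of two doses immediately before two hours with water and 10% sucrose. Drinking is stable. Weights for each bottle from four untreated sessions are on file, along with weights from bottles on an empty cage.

The untreated sessions will define reference ranges but will not serve as the treatment baseline. An unfamiliar injection can increase water intake with little change in sucrose intake, so comparison with those sessions could suggest anhedonia or conceal a drug effect.

The baseline will instead come from the end of a run-in of about two weeks, with saline injected immediately before daily sessions until dosing. No days will be skipped, because the water response can persist on alternate-day schedules.

Dosing will require three consecutive injected sessions with water intake and preference within the reference ranges. This rule is unvalidated, so we will plot each animal's water intake and extend the run-in if it remains high. Steady sucrose or total intake will not qualify.

After subtracting empty-cage drip, we will calculate preference as 100 × sucrose / (sucrose + water). Changes from baseline in water, sucrose and preference will each be compared with the concurrent saline group. Lower preference without lower sucrose intake will not be reported as reduced reward. Increased water in all groups will prompt further habituation and retesting.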